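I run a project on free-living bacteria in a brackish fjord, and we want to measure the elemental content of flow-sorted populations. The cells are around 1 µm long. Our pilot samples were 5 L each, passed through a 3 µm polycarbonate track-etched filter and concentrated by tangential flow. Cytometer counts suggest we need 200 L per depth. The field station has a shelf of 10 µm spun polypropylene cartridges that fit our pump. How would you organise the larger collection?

Leave those on the shelf and get a few 35 µm pleated polypropylene cartridges. Unlike the clean holes in your polycarbonate, a wall of fibres captures bacteria well below its stated size. Even at 20 µm you might lose around 40%, and switching to pleats without going coarser gains little.

First, dilute a harmless marine culture of similar cell size in medium at fjord salinity. Send replicate batches through your complete setup at its normal pumping rate, using either the cartridge or your pilot filter.

For every batch, multiply cytometer concentration by volume to get the cell total before and after. Recovery is the later total divided by the earlier one. Then divide cartridge recovery by pilot filter recovery, so that tangential-flow losses are not blamed on the cartridge. You want about one, and should move up a grade if you are well below it.

Finish with 200 L of real fjord water, as buildup may affect retention. This matters because experience with 35 µm is limited and your bacteria may differ. Expect more stray organisms, and remove them during sorting.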